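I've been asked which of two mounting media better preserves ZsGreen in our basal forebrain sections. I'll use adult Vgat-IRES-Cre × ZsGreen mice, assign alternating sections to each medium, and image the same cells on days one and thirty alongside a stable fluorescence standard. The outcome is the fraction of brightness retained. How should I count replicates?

Lamp drift would be the obvious worry, but the standard lets me correct for it. Then there's the reporter, which stays on in any cell with Cre in its past and so may misstate adult identity. This cross can include most local cholinergic neurons, whereas ChAT-Cre crosses usually rival virus for specificity. If I were patching GABAergic cells, I'd inject adults with about 30 nl of Cre-dependent AAV and wait four weeks. With labs reporting mixed results, I'd check either method by ChAT staining.

But that error needs a conclusion about cell type, and I'm drawing none. Cholinergic cells contain the same ZsGreen, occur in both sets of sections, and are compared with their own starting brightness. I'll keep the cross, average the retained fraction for each medium within each mouse, and analyze the paired differences, counting each mouse as one replicate.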